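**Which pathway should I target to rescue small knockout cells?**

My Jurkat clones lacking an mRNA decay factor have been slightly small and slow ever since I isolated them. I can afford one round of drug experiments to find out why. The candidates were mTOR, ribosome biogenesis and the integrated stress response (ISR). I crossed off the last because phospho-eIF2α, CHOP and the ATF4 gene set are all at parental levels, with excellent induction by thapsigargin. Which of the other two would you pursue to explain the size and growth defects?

**Best answer**

Put the ISR back among your candidates before spending that money. A weak, long-running response can leave all of those readouts looking normal, possibly because feedback restrains both phosphorylation and transcription. Detecting thapsigargin is a much easier task than detecting that. If you discard the pathway now, you could spend your only round on the wrong drugs.

First find out whether ATF4 translation is raised. Use a construct in which ATF4's two upstream open reading frames control a red fluorescent protein, while a separate copy of the same promoter drives GFP as an internal reference. Introduce it into the parent and independent clones at less than 50% transduction, and sort with the same gates.

Split every line between vehicle and the ISR inhibitor ISRIB (500 nM for 24 hours), and verify inducibility with overnight thapsigargin (250 nM). Adjust those doses for Jurkat cells. Acquire 5,000 or more single cells per tube by flow on four separate days, or more days if the replicates are noisy. Work out red/GFP cell by cell, and divide each tube's median by that day's parental vehicle median to get R. Then express either the blue-tagged decay factor or the tag alone, and compare R within the blue gate.

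The ISR is active if R repeatedly tops 1 across clones and both ISRIB and add-back move it toward the parent. Make sure a GFP drop isn't the whole effect, and test the genotype-by-treatment interaction, since parental cells can respond to ISRIB too. The assay has had little validation and has no agreed threshold, so extra ATF4 ribosome footprints without extra mRNA would be useful confirmation.

Now you can address cause. If the pathway is on, keep all lines in ISRIB or vehicle for about a week, and score size, translation and growth separately. One can recover while another does not. Pursue mTOR or ribosome biogenesis for whatever remains.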